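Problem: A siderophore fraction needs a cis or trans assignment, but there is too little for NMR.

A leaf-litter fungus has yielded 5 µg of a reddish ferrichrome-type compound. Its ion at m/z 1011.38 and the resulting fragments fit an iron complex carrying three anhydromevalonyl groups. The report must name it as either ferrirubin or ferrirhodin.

Remove the iron, because it makes both isomers fragment similarly. Use excess 8-hydroxyquinoline in water for 30 minutes at 60 °C, extract five times with chloroform, and desalt the aqueous phase. Fragment the protonated ligand, m/z 958.47. Strong loss of internal hydroxyornithine (130.074 Da), leaving all acyl groups attached, indicates trans ferrirubin. Dominant successive acyl losses (112.052 Da each) indicate cis ferrirhodin. A weak 130 Da loss may be acyl plus water (130.063 Da), so check its accurate mass. Supporting evidence is limited, so resolve unclear patterns with standards.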